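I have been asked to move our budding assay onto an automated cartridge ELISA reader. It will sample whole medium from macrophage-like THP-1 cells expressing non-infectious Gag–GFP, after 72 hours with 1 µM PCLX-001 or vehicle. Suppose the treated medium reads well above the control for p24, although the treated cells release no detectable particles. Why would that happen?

I should expect exactly that: the drug roughly triples p24 here while blocking release, and a cartridge counts free antigen just as a plate does. The extra is most likely unassembled Gag. Whether healthy cells export it or damaged ones spill it is unresolved, and normal viability staining could miss cells that have already lysed.

Either way, I need to separate the particles. I will ultracentrifuge cleared medium through 20% sucrose, blot the pellets for Gag and confirm recovery with a treated sample spiked with vehicle supernatant. My budding figures will come from that blot.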